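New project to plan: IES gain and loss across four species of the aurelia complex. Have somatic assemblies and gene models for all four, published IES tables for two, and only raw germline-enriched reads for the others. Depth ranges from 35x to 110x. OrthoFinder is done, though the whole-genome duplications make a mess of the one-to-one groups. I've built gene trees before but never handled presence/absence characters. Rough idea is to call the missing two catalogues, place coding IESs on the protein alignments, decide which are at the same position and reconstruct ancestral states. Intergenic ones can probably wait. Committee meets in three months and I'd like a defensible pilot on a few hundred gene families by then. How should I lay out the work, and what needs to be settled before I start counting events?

Settle what counts as absence first, because missed IESs become false losses. Score present, absent or unknown, requiring germline evidence for absence, since somatic contamination also gives IES-free reads.

In month one, call all four catalogues with ParTIES, using the published species' reads, and downsample to 35x to estimate sensitivity. Score rejected insertions and sites with only clipped reads as unknown until checked, since some may be two IESs a few bases apart that align as one. Pick about 300 well-aligned families, keeping ohnologs and using reconciled gene trees.

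In month two, map IESs onto codon alignments. Define homology as the same TA position, checking how a few nucleotides' tolerance changes things.

In month three, fit unequal gain and loss rates pooled across families, correcting for unobservable all-absent sites, and compare with Dollo parsimony. Decide on an outgroup such as P. caudatum early, or leave root events unpolarized. Push twenty families through everything before scaling up.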